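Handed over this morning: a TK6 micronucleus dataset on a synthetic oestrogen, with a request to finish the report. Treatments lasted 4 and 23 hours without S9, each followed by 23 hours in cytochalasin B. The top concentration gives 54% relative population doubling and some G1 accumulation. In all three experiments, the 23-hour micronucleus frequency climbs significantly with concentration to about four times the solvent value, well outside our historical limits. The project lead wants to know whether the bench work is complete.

An oestrogen that slows TK6 cells makes me check the exposure time first. Oestradiol can look negative after a day's treatment even with recovery and enough toxicity, perhaps because stalled cells rarely reach mitosis while it is present. If both of these schedules were flat, I would want 48 hours of treatment and then 23 in cytochalasin B before signing.

But the 23-hour counts already rise. The increase is reproducible, significant, related to concentration and beyond our historical range, and 54% relative population doubling is acceptable toxicity. Whatever delay the G1 accumulation reflects, it has not hidden the response. A longer exposure protects against a false negative, and I have no overall negative to question.

I will finish this in the ordinary way. I need to confirm the control and scoring records, tabulate micronucleus frequency beside toxicity for each schedule, and report the compound as positive without metabolic activation after 23 hours of exposure. I will tell the project lead that this conclusion needs no further cultures.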